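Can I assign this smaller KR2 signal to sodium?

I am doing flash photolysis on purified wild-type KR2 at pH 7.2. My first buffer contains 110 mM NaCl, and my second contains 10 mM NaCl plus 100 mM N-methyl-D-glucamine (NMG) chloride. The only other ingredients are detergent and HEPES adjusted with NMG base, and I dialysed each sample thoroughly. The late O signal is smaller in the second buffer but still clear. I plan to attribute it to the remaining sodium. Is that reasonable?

Yes, assign it to sodium. That reading becomes unsafe when KCl is the replacement salt, because KR2 weakly pumps potassium, which adds a small O signal of its own. Your buffers contain no potassium, NMG is not transported, and pH and ionic strength are essentially matched, so you need no additional replacement buffer. Normalise the traces to protein concentration and flash energy, then report the O amplitude at each sodium concentration. Laboratories do not all agree on KR2's ion dependence, so check that your signal grows as you add sodium back.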